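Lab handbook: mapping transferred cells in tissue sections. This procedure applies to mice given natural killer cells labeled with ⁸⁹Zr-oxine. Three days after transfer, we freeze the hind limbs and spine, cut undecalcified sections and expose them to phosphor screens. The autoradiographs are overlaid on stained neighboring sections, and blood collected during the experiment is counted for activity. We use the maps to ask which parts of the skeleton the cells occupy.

The decisive work happens while the mouse is alive. Cells that die shed their ⁸⁹Zr, which passes through blood into bone and darkens the screen just as cell-bound label does. Sections from killed-cell recipients can identify this false pattern, but cannot erase it from your experimental sections.

1. Check the cells first. Compare label retention in deferoxamine and buffer at 30 minutes and later, with detergent lysis to show release. The drug apparently spares label inside living cells, but prolonged exposure is poorly tested.
2. Half an hour before transfer, give deferoxamine into a leg muscle at 50 mg/kg. It captures escaped zirconium for excretion and is poorly absorbed orally. Work with ⁶⁸Ga instead requires deferiprone, 26 mg/kg by gavage.
3. Maintain three doses a day until tissue collection, switching legs as specified in your animal approval. Never rely on a final dose alone, because shedding is ongoing and little comes back out of bone.
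4. Process cell recipients that had no chelator under identical exposure conditions. The extra activity estimates removable background, which can be most of the skeletal signal.
5. Prepare sections from mice given free ⁸⁹Zr with and without chelator. Expect a large reduction with a visible remainder, and interpret faint sites cautiously.
6. Reserve one femur and count its marrow and bone separately. Activity from cells that truly homed should withstand treatment.
7. Verify blood activity by donor-specific qPCR, calculating percent injected dose per gram as 100 × cells per gram ÷ cells injected. Look for a ratio near one between the areas under the two time curves, because curves can correlate closely while differing severalfold.

Support for this regimen comes from limited PET and tissue counting in mice, so pilot it for sections and before extending the course. A hot spot may still be engulfed debris. Benefit with covalent surface labels is unknown, and renal impairment or iron-sensitive biology may rule out chelation.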